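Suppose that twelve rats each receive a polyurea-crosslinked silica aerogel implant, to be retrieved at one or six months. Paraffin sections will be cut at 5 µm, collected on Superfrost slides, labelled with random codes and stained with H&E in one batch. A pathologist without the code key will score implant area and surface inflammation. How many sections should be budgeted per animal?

Observer bias is the usual worry, but the coding deals with that. More important is that a thin object must remain seated through repeated wetting, and nobody checks that it has.

When an attachment gives way during a procedure, the readout describes what was left behind. In skin permeation tests, a microneedle patch held under liquid by a loose weight can lift out, and a drug that never had a route in is judged unable to cross.

Here the object is the aerogel slice, held only by the slide coating. Its departure would resemble resorption and could remove surface cells, lowering both scores. Extra sections would simply repeat the error, so retention must be settled before their number.

This aerogel comes through paraffin processing and sectioning, but readily detaches early in staining from Superfrost, silane and poly-L-lysine slides. Order glass coated with egg albumin, which holds it through H&E and coverslipping. Since reliable failure rates are unavailable, schedule a trial with implanted and unimplanted material, examining each section before dewaxing and again under the coverslip. Divide the number of scorable sections required per animal by the fraction that come through intact, and add spares, because the hard implant may take several attempts to cut evenly.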